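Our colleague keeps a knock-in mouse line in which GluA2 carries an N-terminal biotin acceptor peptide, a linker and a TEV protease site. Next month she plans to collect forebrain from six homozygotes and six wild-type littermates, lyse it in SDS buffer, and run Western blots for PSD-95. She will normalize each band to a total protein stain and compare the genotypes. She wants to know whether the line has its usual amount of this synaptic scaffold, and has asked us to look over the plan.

The plan is sound as written.

There is one known blotting artifact in this line that a reviewer should consider. GluA2 with this insert runs as a smeared doublet and gives less signal than wild type, yet it returns to a single band at the wild-type level once TEV removes the tag. How the tag weakens the signal is unsettled. Anyone measuring GluA2 abundance in these mice should therefore treat both genotypes with TEV or vehicle and rely on the cleaved samples.

Her target, however, is PSD-95. It carries no insert in either genotype, so she is comparing the same protein in every lane. Tagged GluA2 elsewhere in the lysate does not change that, and digestion would add handling without improving the measurement. She can follow the ordinary procedure.

1. Dissect the same region from every mouse, with the genotypes matched for age and sex.
2. Lyse in SDS buffer with protease inhibitors. No enzyme has to work in these samples afterward, so denaturing them at once is fine.
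3. Measure protein concentration with an assay that tolerates the detergent.
4. Run a dilution series, and choose a load at which both the PSD-95 signal and the total protein stain are linear.
5. Load equal amounts, alternating genotypes across the gel, then transfer and image the stain.
6. Probe for PSD-95, take an unsaturated image, subtract background, and divide each band by its lane's total protein.
7. Report the knock-in/wild-type ratio with a confidence interval, counting each animal once.

A difference in that ratio can be read as it would be on any well-controlled blot, as evidence of a change in PSD-95 abundance. The same would go for GluA1 if she added it. We recommend that she go ahead with ordinary blots and no protease step.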